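A yeast deletion strain from a library can survive a night in rapamycin that kills a newly made knockout of the same gene. Repeated regrowth has probably favoured compensating mutations, making the deletion seem mild.

Likewise, T cell cultures carrying an HIV reporter lose integrated copies over a week, probably because cells expressing viral genes fall behind. A late count then understates the original integration. In both cases, growth seems to replace burdened cells before anyone measures them.

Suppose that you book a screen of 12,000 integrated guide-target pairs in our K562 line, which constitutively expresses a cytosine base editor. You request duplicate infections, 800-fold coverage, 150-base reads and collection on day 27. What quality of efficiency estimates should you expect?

Your cells, too, will compete for many generations before measurement. Active editor is the likely burden, as the deletion and the viral genes are above, and cells with little activity stand to gain. Expect estimates that may be too low and less reproducible, so that usable guides get rejected. Although the cause is unproven, editing in these cells can fall from about three weeks even with coverage intact.

We recommend booking days 10, 14 and 17 as your main collections. Add days 3, 6, 21 and 27 to confirm where editing levels off and whether it declines. Pool reads from the stable days within each infection, and exclude later samples once editing or replicate agreement drops.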